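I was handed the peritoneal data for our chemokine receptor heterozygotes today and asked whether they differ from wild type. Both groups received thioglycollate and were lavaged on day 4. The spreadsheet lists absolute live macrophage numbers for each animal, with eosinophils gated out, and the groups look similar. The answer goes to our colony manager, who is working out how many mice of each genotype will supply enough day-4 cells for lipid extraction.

A day-4 count reflects the balance between cells arriving and cells being lost. If both processes slow down, the total may barely move, so similar counts cannot establish that macrophages migrate normally. For that claim, I would want a four-hour LPS-versus-vehicle exit challenge and a transwell assay.

What does the colony manager need, though? She needs the number of cells recoverable from a mouse on day 4, and that is exactly what was measured. A given harvest fills the same number of tubes however quickly the cells came and went. The ordinary comparison is the right one, and further assays would spend animals without changing her decision.

I will take logs of the counts, compare genotypes with a Welch interval, and convert back to a ratio of geometric means. Then I will divide the required cell number by each genotype's typical yield, round up, and allow a little extra for variation and poor lavages. My note to her will give the yields, their spread, and the number of mice to set aside.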